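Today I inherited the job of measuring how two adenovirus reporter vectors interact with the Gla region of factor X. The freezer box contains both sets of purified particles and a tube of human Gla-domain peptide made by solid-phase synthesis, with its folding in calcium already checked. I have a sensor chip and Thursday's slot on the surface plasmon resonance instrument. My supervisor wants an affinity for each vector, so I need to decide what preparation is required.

If this were factor X from plasma, I would add 125 µM GGACK, ice it for 30 minutes and dialyze, since stray factor Xa can apparently skew results for certain adenovirus types. But my peptide was made chemically and has no catalytic domain. There is no Xa to inhibit.

I'll simply dilute it in calcium-containing running buffer and inject at least four concentrations, repeating one, over lightly loaded surfaces. After subtracting references and blanks, I'll fit globally and calculate KD = koff/kon, provided a 1:1 model describes the curves.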